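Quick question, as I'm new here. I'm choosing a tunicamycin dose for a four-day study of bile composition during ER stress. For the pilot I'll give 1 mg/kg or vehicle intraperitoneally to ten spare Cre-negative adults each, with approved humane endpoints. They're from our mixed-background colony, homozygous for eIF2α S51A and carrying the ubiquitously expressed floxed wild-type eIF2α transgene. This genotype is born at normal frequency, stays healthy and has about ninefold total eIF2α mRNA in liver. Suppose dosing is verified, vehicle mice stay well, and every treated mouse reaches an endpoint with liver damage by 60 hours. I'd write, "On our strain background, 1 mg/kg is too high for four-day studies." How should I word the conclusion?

With dosing verified and the vehicle group well, neither a preparation error nor the injection explains the outcome. Tunicamycin reaches the liver, blocks N-linked glycosylation and loads the ER with unfolded protein, so liver damage fits the drug. Ten out of ten is also ample to reject this dose for these animals. However, ordinary adult mice generally recover from a single 1 mg/kg injection, so the source of this sensitivity matters.

Next, PERK phosphorylates eIF2α at serine 51, which inhibits eIF2B, slows translation and helps the hepatocyte survive. Your mice are not wild type at this step. Being Cre-negative preserves the rescue transgene, but both endogenous alleles still make protein that cannot be phosphorylated there. Whatever fraction enters eIF2 complexes cannot contribute to that brake.

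Could the transgene simply swamp the mutant? Possibly, but ninefold mRNA does not tell you how much protein accumulates, which form assembles with the beta and gamma subunits, or whether the unassembled surplus disturbs signaling. Normal birth frequency and health show that rescue is adequate at rest. They do not test it under acute ER stress.

Finally, your sentence assigns the result to strain background. A mixed background can alter drug sensitivity, but every treated mouse also carries this engineered pathway, and no wild-type colony mate was challenged. The two explanations cannot be separated, and a reader could wrongly abandon a dose that the rest of the colony tolerates.

Write: "In Cre-negative, homozygous eIF2α S51A mice carrying the floxed wild-type transgene on our mixed background, 1 mg/kg intraperitoneal tunicamycin brought all ten to humane endpoints with liver damage by 60 hours and is too high for four-day studies. This sensitivity may reflect the engineered genotype; wild-type colony mates were not tested." I am confident about the dose in these mice. The genotype effect is a real but unproven risk.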